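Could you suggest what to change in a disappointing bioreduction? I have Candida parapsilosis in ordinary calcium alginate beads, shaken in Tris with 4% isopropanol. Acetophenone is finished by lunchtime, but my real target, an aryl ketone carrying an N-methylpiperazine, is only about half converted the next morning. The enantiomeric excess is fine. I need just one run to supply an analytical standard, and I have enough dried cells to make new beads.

Gel the new beads with zinc. Fresh zinc alginate can take slow ketones considerably further, even those bearing amines, while easy substrates like acetophenone hide the difference. Drip your slurry into chilled 2% w/v zinc chloride, cure for 12 hours, and wash three times with 50 mM Tris, pH 7.5. Toxicity may matter little with isopropanol regenerating the cofactor, and zinc's drawback emerges on repeated reuse, which you don't need. The evidence is thin, so follow your target beside matched calcium beads for 24 hours and recheck enantiomeric excess.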